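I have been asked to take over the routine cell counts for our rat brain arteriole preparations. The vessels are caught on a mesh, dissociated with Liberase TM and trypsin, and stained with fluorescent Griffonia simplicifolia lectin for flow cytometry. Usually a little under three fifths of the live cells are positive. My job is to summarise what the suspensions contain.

My instinct from mouse brain work is to write "endothelium", but that would probably name the wrong cells. In these rat digests the lectin picks out smooth muscle and misses the CD31-positive endothelial cells. For now I will report "Lectin-positive cells, presumptive vascular smooth muscle (%)". Not every lab sees this pattern, so I will co-stain an aliquot to check that lectin and CD31 separate. If they do, my smooth muscle percentage is 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by all live single cells. Endothelium gets counted by CD31.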